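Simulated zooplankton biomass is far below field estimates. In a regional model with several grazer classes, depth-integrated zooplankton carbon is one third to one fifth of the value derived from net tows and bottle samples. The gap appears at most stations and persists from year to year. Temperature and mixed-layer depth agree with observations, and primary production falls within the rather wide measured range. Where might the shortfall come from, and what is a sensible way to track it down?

My first suspect is excessive zooplankton mortality, especially the quadratic closure, but check the comparison before tuning anything.

1. Match the size ranges, depths and carbon conversions. Remove overlap between bottles and nets, and exclude animals the model omits, such as diapausing copepods. Nets usually undersample, so catch efficiency is unlikely to explain the gap.

2. Save a budget for each grazer. If growth is healthy but mortality removes it at low biomass, halve and then quarter the closure coefficient. If predation by larger grazers dominates, weaken that link.

3. Check growth divided by ingestion, which should be roughly 0.2 to 0.35. If it is lower, set assimilation near 0.7 and look for respiration or excretion being counted twice.

4. Check access to food. Microzooplankton typically eat 60 to 70% of primary production. If most goes straight to detritus, reduce phytoplankton mortality, lower grazing half-saturation or broaden prey preferences.

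Run these changes separately in a water column at two or three stations, watching chlorophyll too. Simply raising maximum grazing can deplete prey and leave you with fewer grazers.

If nothing closes the gap, divide plausible zooplankton production by observed biomass. An implausibly slow turnover means either the field conversions are too generous or modelled primary production needs to sit higher in its measured range.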